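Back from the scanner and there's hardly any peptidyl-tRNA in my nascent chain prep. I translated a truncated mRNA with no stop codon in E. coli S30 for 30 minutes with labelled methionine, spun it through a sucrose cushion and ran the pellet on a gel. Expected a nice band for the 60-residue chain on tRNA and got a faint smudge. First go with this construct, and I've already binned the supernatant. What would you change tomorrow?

My best bet is ribosome rescue, since tmRNA, ArfA and ArfB in S30 all target nonstop complexes. Tomorrow, translate for 10 minutes with about 5 to 10 µM anti-tmRNA oligonucleotide, chill, and pellet through a cold cushion containing 15 mM magnesium.

The next suspect is ester hydrolysis during electrophoresis. Use a neutral Bis-Tris gel and sample buffer near pH 6.5, without boiling.

Run equivalent amounts of total reaction, supernatant and pellet, each with and without RNase A. Peptidyl-tRNA should shift from roughly 25 to 30 kDa down to 7 kDa. Free peptide in the supernatant suggests release, while free peptide in the pellet suggests later hydrolysis. Little signal anywhere means checking the mRNA and methionine count.

If release persists, switch to PURE, which lacks the rescue factors.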